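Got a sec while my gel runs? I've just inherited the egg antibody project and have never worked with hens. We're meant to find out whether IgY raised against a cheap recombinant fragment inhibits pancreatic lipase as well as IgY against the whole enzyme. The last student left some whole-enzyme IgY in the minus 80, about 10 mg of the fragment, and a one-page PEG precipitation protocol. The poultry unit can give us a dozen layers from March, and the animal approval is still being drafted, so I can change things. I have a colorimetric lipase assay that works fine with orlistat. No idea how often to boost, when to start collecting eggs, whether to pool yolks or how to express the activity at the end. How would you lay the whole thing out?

I'd immunize fresh hens with both antigens side by side and treat each hen as a replicate. The old IgY makes a good assay control, but its history differs too much for a fair comparison. Even with an identical regimen, antibody potency may differ between batches of animals, and running old and new IgY on one plate wouldn't remove that difference.

1. From one batch, randomly assign five hens to fragment, five to whole enzyme and two to adjuvant alone. House them so eggs are traceable, and collect preimmune eggs during two weeks of settling in.

2. Give 100 µg antigen in 0.5 mL, split between breast muscle sites, at weeks 0, 4 and 8. The fragment group needs only 1.5 mg. Montanide ISA 71 VG suits hens, while Freund's (complete once, then incomplete) is the traditional but harsher alternative. Put an optional fourth dose and wing vein bleeds in the approval.

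3. Test one egg per hen weekly by ELISA against both antigens. Yolk lags serum by about a week, so take your main collection during weeks 10 to 12. Eggs keep for a month at 4°C.

4. Pool yolks within each hen and week, never across hens. The usual PEG 6000 method removes lipid at 3.5%, then precipitates IgY twice at 12%, giving roughly 50 mg per egg. Dialyze into PBS and quantify by A280 (about 1.35 for 1 mg/mL).

5. Preincubate lipase for 30 minutes with threefold IgY dilutions from about 2 mg/mL. Include control IgY, enzyme-free blanks and orlistat, and keep bile salt and colipase constant.

6. Report each hen's IC50 in µg/mL total IgY and maximum inhibition, relative to control IgY. Compare the two fresh groups' geometric mean IC50s as a ratio with a confidence interval, deciding beforehand what counts as equivalent. Five hens per group will only resolve large differences.

Before March, practice on shop eggs and check that the old IgY inhibits. Try an emulsified triglyceride too, since small colorimetric substrates can miss antibodies that block lipid or colipase binding. If the fragment absorbs out the old IgY's inhibition, that's a good sign it carries useful epitopes.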